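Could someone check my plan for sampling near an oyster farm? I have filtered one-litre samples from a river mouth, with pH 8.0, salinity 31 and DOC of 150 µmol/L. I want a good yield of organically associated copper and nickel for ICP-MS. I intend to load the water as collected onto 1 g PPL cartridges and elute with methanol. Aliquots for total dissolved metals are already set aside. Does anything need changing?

Loading as collected is the usual way to preserve complexes, and its weakness is that charged ligands escape the sorbent with their metals. In fresh water that loss is large enough to justify acidifying to pH 2, because about fourfold better carbon retention more than repays the metal released by acid.

Your salinity is 31, though, and you want copper and nickel. For those two elements the benefit of acid is gone by a salinity of roughly 17, above which natural pH gives similar or better yields. Go ahead with your plan.

Condition with methanol and then ultrapure water, and load slowly. Your 0.15 mmol of carbon is well within capacity. Wash out the salt with ultrapure water, dry under nitrogen, and elute with at least 5 mL methanol. Weigh the eluate, evaporate a portion completely, and take it up in 1 M nitric acid with a rhodium internal standard.

Subtract procedural blanks and divide extracted metal by total dissolved metal loaded to obtain recovery. State the loading pH alongside your results.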